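Pale halos surround the veins of Arabidopsis leaves engineered to release a silencing RNA there. Mutants with faulty cell-to-cell movement can keep their halos, probably because sap and a less affected type of channel still distribute the RNA. A signal that can arrive two ways is a poor test of either.

**Exercise**

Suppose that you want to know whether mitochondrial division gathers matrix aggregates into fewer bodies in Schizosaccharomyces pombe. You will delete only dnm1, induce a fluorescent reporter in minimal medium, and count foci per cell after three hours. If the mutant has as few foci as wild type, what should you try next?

**Solution**

Focus number, like a halo, doesn't reveal how it came about, so a second gathering process could hide the loss of the first. Division corresponds to the faulty channels, and mitochondrial nets may correspond to the sap. In budding yeast, deleting DNM1 leaves fusion to form nets that concentrate aggregates, obscuring the retention defect. If this species behaves similarly, you would wrongly rule division out.

Check whether the foci occupy nets. Then borrow the budding yeast solution, dnm1Δ fzo1Δ, which in that organism stays tubular. Delete dnm1 first, verify the shape in your species, and follow clustering for at least 90 minutes. Slower clustering would implicate remodelling. To probe residual clustering through the matrix, attempt the equivalent of dnm1Δ mgm1Δ, checking its viability and shape as well.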